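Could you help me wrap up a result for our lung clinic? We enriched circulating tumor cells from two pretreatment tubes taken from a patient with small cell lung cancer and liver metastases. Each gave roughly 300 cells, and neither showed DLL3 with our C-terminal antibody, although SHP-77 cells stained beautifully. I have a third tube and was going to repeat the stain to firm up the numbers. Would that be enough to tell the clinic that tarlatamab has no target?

No, repeating it would leave the same gap. Your antibody reads the cytoplasmic tail, which splicing may alter without disturbing tarlatamab's extracellular site. SHP-77 cannot reveal your patient's splicing.

Split the third tube. Stain half, unpermeabilized, with a validated extracellular antibody. From the remainder, amplify and sequence the tail-encoding transcript region alongside SHP-77. Surface positivity with altered splicing points to a false negative, while no staining and little transcript point to low expression.

Evidence here is sparse, and this workup is clinically unvalidated. Meanwhile, report "cytoplasmic epitope not detected" and keep tarlatamab under consideration.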